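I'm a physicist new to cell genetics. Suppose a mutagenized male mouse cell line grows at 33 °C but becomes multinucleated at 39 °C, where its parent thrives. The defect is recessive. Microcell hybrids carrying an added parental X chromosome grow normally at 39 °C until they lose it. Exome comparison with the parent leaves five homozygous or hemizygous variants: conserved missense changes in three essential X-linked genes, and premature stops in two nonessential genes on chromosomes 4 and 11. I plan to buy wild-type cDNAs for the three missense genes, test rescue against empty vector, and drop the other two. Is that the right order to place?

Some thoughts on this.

A conserved missense change in an essential protein is a natural explanation for temperature sensitivity, since the protein can work at 33 °C and lose stability at 39 °C. That alone wouldn't justify dropping the stops, though. Completely losing a normally dispensable gene can also expose a process that fails only when warm, including cell division.

So the chromosome transfer has to decide it. An added X supplies no good copy of a gene on chromosome 4 or 11. Microcells can carry extra chromosomal material, and growth at 39 °C can select revertants, but neither would readily explain why the defect returns when the X is lost. That reversal ties the rescue closely to the X. It also fits a male line, where one hit on the single X is enough to reveal a recessive defect.

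Could an extra dose of an X-linked gene compensate for one of the autosomal stops? It could, since a transferred active X generally stays active. But that requires a roughly twofold increase to bypass the missing gene, and nothing you describe favours this over simple replacement when you already have three plausible candidates. The exome could also have missed a regulatory or structural change on the X, although that would still give you no reason to buy the autosomal cDNAs.

Finally, the rescue has to be visible in the cells you score. Transient transfection reaches only part of a culture and fades with division, so establish stable pools at 33 °C before shifting them, then compare growth and multinucleation with empty vector. Confirm expression before treating any failure to rescue as an exclusion.

Yes, that is the right order to place. I think it very likely that the cause is on the X, and likely that one of your three cDNAs will correct it.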